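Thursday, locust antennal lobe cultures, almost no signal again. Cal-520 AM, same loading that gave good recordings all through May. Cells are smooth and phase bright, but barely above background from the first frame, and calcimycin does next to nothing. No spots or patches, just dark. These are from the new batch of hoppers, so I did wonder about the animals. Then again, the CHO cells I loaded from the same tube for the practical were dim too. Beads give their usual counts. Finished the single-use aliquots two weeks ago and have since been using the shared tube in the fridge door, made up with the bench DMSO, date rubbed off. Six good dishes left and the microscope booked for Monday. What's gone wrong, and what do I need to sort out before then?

The shared Cal-520 AM has almost certainly gone off. Bench DMSO absorbs water, and repeatedly opening a cold tube adds more, hydrolysing the ester so that it no longer enters cells. Dim CHO cells from the same tube point away from the hoppers, normal beads clear the microscope, and dark cells that ignore calcimycin fit having almost no dye inside.

1. Order or borrow dry Cal-520 AM and unopened anhydrous DMSO today, so that you can test on Friday.

2. Let the vial reach room temperature before opening, then dissolve it at 2 to 5 mM. For 50 µg, about 23 µl gives 2 mM. Freeze single-use aliquots at −20 °C, dated, dark and with desiccant.

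3. On Friday, load CHO cells with the old and new stocks side by side, using identical settings and freshly made loading solutions. Add 5 to 10 µM calcimycin in saline containing calcium. Judge by the rise, because Cal-520 is normally dim at rest. A large response with only the new stock settles it.

4. Then try one locust dish with your unchanged May protocol and a high potassium pulse. That checks the new animals too and leaves five dishes for Monday.

5. If both stocks fail in CHO cells, remake the loading saline and replace the Pluronic, plus the probenecid if you use it. Check the pH and try fresh ionophore before spending any neurons. Only if CHO cells respond and the neurons stay dark would I look at the cultures, starting with 1 to 2.5 mM probenecid to improve retention.

If new dye can't arrive in time, consider moving the booking. Properly stored Fluo-4 AM or Fluo-8 AM suits the same filters but may fail, because cultured locust neurons rapidly sequester and expel several common AM dyes. Test any substitute on one locust dish for even, lasting fluorescence and a strong calcimycin response at the end, and don't pool its amplitudes with May's.

Don't try to rescue the old tube by loading more. Warn whoever shares it, flag the past two weeks' recordings, and keep one dry vial of your own in reserve.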